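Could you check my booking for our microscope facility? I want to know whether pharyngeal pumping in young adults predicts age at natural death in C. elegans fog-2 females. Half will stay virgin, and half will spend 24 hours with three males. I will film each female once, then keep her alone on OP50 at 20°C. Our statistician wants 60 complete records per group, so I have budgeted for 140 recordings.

Book about 300 recordings, because only 40–45% of either group may die of old age. Your 70 per group would yield about 30 complete records.

Virgin fog-2 females can lose over half their number to vulval rupture, while very few dry out on the wall. Mating nearly abolishes rupture, but even one day with males leads to internal hatching in about half.

Divide your target by retention: 60 / 0.40 = 150 females filmed per group. If roughly 30% of matings fail, pair 215 females and film those that produce offspring.

Results differ among laboratories, so before paying, follow a pilot until its last animal dies. Define rupture as intestine extruding through the vulva, log each loss by day and cause, and adjust the booking.

Keep the films of excluded animals. Your correlation will describe only females that escaped rupture and hatching, and each group loses a different half. Tabulate those losses by group, then refit with both events counted as deaths to see whether pumping still predicts survival.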